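A total overstates the thing it is named after whenever something else gets counted with it. I met this twice in today's reading.

Chemists grafting polymer onto dissolved cellulose precipitate the product and measure its polymer by infrared. Loose crosslinked particles get trapped too, survive washing, and read as graft. They have to be removed before precipitation.

Likewise, titration counts the acid groups on beads loaded with quantum dots, but overstates how many can attach molecules. The dots probably cover useful groups while bringing others that protons reach and larger molecules cannot. Neither measurement tells its contributors apart.

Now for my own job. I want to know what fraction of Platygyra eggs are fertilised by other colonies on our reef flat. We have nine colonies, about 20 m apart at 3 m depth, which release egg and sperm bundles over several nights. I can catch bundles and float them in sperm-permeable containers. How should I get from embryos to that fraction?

My embryo count is equally blind to origin. Outcrossed embryos are my graft, and selfed ones my trapped particles or extra acid groups. Parental sperm is certain to be present, while outside sperm may never come, so I could report mating where there is none.

I can't filter out selfed embryos, or safely subtract them. A few percent fertilisation can be wholly selfing with sealed controls at zero, probably because colonies differ and the barrier weakens as gametes age. Only genotypes establish the father.

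I'll sample every adult, pair each container with a sealed one from the same colony, and score both at three and six hours. I'll isolate embryos by the four-cell stage, rear them for 36 hours and genotype several hundred SNPs, allowing the mother as father. Then I'll multiply total fertilisation by the outcrossed fraction.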